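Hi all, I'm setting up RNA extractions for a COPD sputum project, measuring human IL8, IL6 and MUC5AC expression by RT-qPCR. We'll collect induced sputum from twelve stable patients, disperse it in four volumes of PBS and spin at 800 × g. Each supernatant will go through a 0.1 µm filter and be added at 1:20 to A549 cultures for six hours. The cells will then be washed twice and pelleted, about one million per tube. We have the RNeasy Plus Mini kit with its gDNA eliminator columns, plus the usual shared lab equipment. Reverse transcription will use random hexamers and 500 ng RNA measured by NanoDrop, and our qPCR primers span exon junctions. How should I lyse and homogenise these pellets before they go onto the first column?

The word sputum suggests mucolytics, bead beating or TRIzol, so let's work out what will actually be in the tube when the lysis buffer arrives. The spin removes sputum cells and much of the mucus, and the 0.1 µm filter removes essentially all remaining intact cells and bacteria. The fivefold dispersion and 1:20 addition dilute what is left about a hundredfold, and we then wash twice. We are lysing about a million A549 cells, with no tough walls or mucus plug to break.

Could the cells make enough mucin themselves to clog the column? They may induce MUC5AC, but six hours in a culture this size is unlikely to produce anything like a sputum gel. Soluble sputum RNases could pass the filter, but they stay largely outside living cells and leave with the washes, and guanidinium with a reducing agent inactivates the remainder along with the cells' own. Patient nucleic acid should likewise be negligible beside that from a million cells, so it is unlikely to distort the NanoDrop reading or the qPCR.

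What the buffer does release is long genomic DNA, which makes the lysate viscous and can slow the first column. That calls for ordinary shearing. A million cells is well within the kit's capacity, and with the eliminator column and junction-spanning primers we have no particular reason to add a DNase step. The yield should comfortably exceed the 500 ng we need.

So we can use the standard cultured-cell protocol, and I am very confident it will suit these samples. We remove the last wash completely, flick the pellet loose and add 350 µl Buffer RLT Plus containing 10 µl β-mercaptoethanol per ml, working in the fume hood. We vortex until no clumps remain, then pass the lysate five to ten times through a blunt 20-gauge needle on an RNase-free syringe, using a fresh set for each sample. Once it flows freely, it goes straight onto the gDNA eliminator column.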